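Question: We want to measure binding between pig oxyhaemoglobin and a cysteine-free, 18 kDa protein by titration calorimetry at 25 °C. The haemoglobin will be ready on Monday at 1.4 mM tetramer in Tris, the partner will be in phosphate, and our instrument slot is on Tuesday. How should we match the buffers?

Best answer: Whichever method you choose, a concentrated, reactive sample will be waiting overnight, and cold only slows its chemistry. Neutrophils in cattle blood, for example, start dying within hours despite refrigeration.

Your stock makes superoxide and peroxide as it waits. Millimolar oxyhaemoglobin dialysed overnight without reductant can lose detectable binding, probably through surface oxidation. That evidence comes from one receptor system, so for your pair a false negative is only a suspicion.

I would dialyse both proteins at 4 °C against phosphate-buffered saline with fresh 1 mM β-mercaptoethanol, saving the dialysate for blanks. Before believing a flat trace, gel-filter fresh proteins into one buffer and promptly titrate 600–800 μM partner into 20–40 μM haemoglobin, subtracting a partner-into-buffer blank.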